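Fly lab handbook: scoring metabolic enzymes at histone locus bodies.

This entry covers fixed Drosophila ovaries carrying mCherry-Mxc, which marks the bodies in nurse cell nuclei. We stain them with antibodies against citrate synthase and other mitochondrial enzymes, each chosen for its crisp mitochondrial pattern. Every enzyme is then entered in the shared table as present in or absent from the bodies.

These antibodies were vetted in mitochondria, yet could miss their targets inside nuclear bodies.

1. Express GFP-tagged enzyme with its epitopes intact and its presequence deleted, to avoid mitochondrial import.
2. Stain these ovaries alongside yours with the same enzyme antibody, detected in far-red. Anti-mCherry cannot substitute, because it tests only penetration.
3. Examine Mxc bodies enriched for GFP, because these certainly contain the target.
4. Record negatives as "no detectable enrichment" only if antibody signal follows GFP there. Otherwise enter "undetermined", since detection is unproven.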